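A dark clump of nuclei can be the most heavily infected spot in a dish. Cells fused by a fluorescent reporter virus lose their glow as they die, so scoring fluorescence misses them, whereas looking for clustered nuclei finds them.

In sensory ganglia, some neurons that express a delivered gene most strongly lose the stain used to recognise neurons, possibly from overloaded protein synthesis. Gene delivery is then underestimated. Both counts fail because the experiment changes the signal on which counting depends.

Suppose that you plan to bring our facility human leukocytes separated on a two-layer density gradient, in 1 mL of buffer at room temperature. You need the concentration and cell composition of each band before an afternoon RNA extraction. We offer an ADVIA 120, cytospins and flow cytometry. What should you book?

Your cells will already have been worked on when we identify them, and those that respond by losing a marker will be misjudged. The gradient corresponds to the infection or gene delivery, and the vulnerable signal is myeloperoxidase. Neutrophils release it during even careful separation, so the ADVIA reports too few of them and too many monocytes. You could attribute transcripts to the wrong population.

Book the analyser for a total from its baso channel, whose nuclear measurements are unaffected. That channel cannot separate lymphocytes from monocytes, so also book flow cytometry with lineage markers, or a stained cytospin if approximate fractions will do. Multiply each band's total by those fractions, and ignore the automated differential even when it carries no warning.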